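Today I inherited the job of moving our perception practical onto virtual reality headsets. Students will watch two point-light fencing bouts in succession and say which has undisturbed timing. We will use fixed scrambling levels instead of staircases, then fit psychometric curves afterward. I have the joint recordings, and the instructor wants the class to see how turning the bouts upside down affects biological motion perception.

Whatever the hardware, I must disrupt timing inside the limbs. Shifting complete limbs probably leaves convincing humans, and tends to give similar thresholds either way up. For each level k and clip duration S, I'll draw three offsets within ±kS/2, then reuse them in all three displayed limbs, randomly reallocating them among each limb's three joints. Inversion should then roughly double the fitted 75 percent threshold. That expectation comes from a narrow range of displays, so I'll pilot both kinds of shift in the headset.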